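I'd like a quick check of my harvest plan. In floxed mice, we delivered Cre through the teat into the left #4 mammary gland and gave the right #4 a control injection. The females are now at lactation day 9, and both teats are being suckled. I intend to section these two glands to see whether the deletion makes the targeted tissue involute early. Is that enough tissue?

Yes. Sampling only #4 misleads when you are explaining a dam's overall milk supply, because thoracic #3 can regress while #4 markers stay normal. Your deletion was made locally, and your question concerns that gland alone.

Collect both #4 glands as planned and confirm recombination. Measure alveolar abundance, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, comparing sides within each female. Fewer alveoli with higher pSTAT3, more cell death and lower pSTAT5 on the Cre side would indicate early involution there.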